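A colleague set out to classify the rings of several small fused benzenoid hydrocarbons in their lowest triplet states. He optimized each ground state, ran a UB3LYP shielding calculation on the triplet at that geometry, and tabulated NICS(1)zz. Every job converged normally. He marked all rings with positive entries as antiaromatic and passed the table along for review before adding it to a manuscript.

Submitted as it stands, the table could present nonaromatic rings as antiaromatic. For small acenes, UB3LYP gives T1 values some 10–30 ppm more positive than full π-space CASSCF, which includes nondynamic correlation. An ⟨S²⟩ close to 2 offers no protection. Strongly antiaromatic rings should keep their labels, but an entry around +10 ppm settles nothing.

The main revision is to recompute the shieldings with state-optimized CASSCF and gauge-including atomic orbitals (GIAO), as implemented in Dalton. He should keep the ground-state geometries and make every valence π electron and orbital active. Fourteen electrons in fourteen orbitals is practical with 6-311G(d). Because CASSCF can misorder states, he should identify each by its symmetry and leading configurations.

For each ring, he should evaluate NICS(1)zz = −σzz at 1 Å above the center, with z normal to the ring. Keeping only the orbital contribution allows comparison with ground states. Clearly negative means aromatic, clearly positive means antiaromatic, and within a few ppm of zero means nonaromatic. Ground-state benzene, near −27 ppm, sets the scale.

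Wherever CASSCF costs too much, he should add UHF-GIAO with the geometry and basis used for UB3LYP. UHF generally leans the opposite way, so labels shared by both can be accepted. Modest values on either side of zero should both be printed, with the label "probably nonaromatic." The pair does not strictly bound the answer.

Nonaromatic assignments should then be checked against isotropic NICS(0) and NICS(1), which ought to be near zero too. NICS(0)zz is unsuitable because it can stay strongly positive. For doubtful rings, an isotropic shielding map helps, since strong antiaromaticity produces a deshielded interior and weakened bond shielding displaced outward.

Finally, he should neither subtract a constant nor extend these labels to excited singlets. Evidence for the bias is narrow, it may fade in larger molecules, and CASSCF itself lacks dynamic correlation.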